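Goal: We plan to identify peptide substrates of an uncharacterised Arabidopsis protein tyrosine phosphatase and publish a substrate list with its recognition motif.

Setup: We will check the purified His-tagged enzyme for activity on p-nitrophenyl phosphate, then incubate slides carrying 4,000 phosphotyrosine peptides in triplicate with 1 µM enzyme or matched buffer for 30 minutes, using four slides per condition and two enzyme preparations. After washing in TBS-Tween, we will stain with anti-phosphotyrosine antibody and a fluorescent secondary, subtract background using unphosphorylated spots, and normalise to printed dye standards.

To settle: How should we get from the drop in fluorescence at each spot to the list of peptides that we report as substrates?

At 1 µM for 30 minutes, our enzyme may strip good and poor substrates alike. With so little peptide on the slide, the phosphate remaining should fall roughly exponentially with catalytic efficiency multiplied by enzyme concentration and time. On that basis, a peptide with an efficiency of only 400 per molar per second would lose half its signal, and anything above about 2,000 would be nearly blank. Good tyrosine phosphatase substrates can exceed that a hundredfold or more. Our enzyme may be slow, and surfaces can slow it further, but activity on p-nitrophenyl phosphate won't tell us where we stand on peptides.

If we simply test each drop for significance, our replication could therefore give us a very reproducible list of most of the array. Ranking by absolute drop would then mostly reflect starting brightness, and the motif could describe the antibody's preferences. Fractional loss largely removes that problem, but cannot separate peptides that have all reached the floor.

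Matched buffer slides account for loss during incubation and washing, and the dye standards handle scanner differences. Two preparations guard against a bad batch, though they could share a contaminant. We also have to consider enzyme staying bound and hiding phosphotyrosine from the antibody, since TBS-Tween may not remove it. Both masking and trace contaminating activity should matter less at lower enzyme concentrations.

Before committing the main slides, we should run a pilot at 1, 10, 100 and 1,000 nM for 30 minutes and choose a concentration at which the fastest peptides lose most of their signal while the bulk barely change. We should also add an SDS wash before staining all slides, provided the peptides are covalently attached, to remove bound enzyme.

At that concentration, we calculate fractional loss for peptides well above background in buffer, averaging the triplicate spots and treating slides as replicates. Does a loss that survives stripping show that our enzyme removed the phosphate? It points to a chemical change, but a contaminating phosphatase, or a protease clipping the peptide, could give the same result with both preparations. Dilution would not expose that if the contaminant were responsible for the very spots we used to choose the dose. Peptides that reproducibly lose at least half their signal are therefore only candidates.

We will run an identically purified catalytic mutant at the same concentration, with the same SDS wash. It should leave the signal intact, and any hits it shares will need explaining before we trust the rest. We will then incubate soluble versions of the leading candidates and a peptide that did not dim with the enzyme, following the appearance of the dephosphorylated form over time by HPLC. We will report as in vitro substrates those whose signal loss requires active enzyme and that yield product in solution. Untested hits will be listed as candidates with reduced antibody signal, and the motif will stay provisional until the solution results support it.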